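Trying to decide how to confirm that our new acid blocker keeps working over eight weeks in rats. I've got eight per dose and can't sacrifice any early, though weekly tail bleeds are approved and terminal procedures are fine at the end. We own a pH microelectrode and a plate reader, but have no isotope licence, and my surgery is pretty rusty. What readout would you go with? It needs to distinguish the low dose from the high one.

I'd use plasma gastrin from the weekly tail bleeds, backed by a direct measurement of gastric acidity at week eight. Gastrin rises when acid is suppressed, and an ELISA needs neither isotopes nor surgery. It is indirect, however, and can plateau if both doses suppress acid strongly.

Choose a kit validated for rat amidated gastrin. Some human kits may miss a rise in rodents, making a working drug look inactive, and human standards or spikes don't test for this. First check that yours clearly separates plasma from a few rats with verified acid suppression, such as on sustained high-dose omeprazole, from matched controls. If it can't, change kit or send samples out for a rat-validated radioimmunoassay.

Collect about 200 to 250 µL of blood into EDTA, within your approved limits, spin cold at 2,000 g for ten minutes and store at −80°C. Include a pretreatment bleed and vehicle controls. Sample just before the daily dose, when the low dose is likeliest to have worn off, and standardise feeding, ideally with the same short fast, because food raises gastrin. Keep each rat's series on one plate and analyse log values with a mixed model.

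Assay the first two weeks early to check dilutions and dose separation. A sustained rise supports continued activity, while a return towards vehicle suggests loss of effect. Gastrin can also drift upwards as G cells multiply, so don't read that as increasing potency.

At the end, fast overnight with water, if approved, and kill at the same trough time. Clamp both ends of the stomach, collect the contents and measure pH with your microelectrode. Then rinse with 2 mL of unbuffered saline, combine with the contents and titrate to pH 7 with 0.01 M NaOH. Fix some corpus too, since mucosal thickness and ECL cell density reflect cumulative gastrin exposure.

If early gastrin results overlap between doses, arrange for an experienced colleague to measure histamine-stimulated acid output under terminal anaesthesia instead. That is the stronger test of dose separation, and it avoids recovery surgery.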